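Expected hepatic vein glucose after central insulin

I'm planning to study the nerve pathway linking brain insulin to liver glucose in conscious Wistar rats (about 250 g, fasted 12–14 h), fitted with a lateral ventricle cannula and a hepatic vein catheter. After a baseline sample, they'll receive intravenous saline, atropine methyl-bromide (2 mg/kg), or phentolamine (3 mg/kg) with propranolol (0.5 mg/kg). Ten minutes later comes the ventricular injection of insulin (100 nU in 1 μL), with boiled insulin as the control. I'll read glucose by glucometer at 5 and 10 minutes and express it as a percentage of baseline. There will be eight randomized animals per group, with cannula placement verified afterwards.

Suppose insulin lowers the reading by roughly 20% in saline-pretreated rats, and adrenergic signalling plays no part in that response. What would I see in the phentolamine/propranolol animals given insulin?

Phentolamine blocks alpha receptors and propranolol blocks beta receptors. If neither carries the response, the pathway from brain insulin to the liver, presumably vagal, remains functional.

The blockers could shift glucose themselves, since baseline is sampled before they are given. However, blocked rats receiving boiled insulin share that shift, so comparing the two groups isolates insulin's effect. To hide the response, blockade would have to leave almost no glucose output to suppress, which is unlikely when glucagon still supports fasting production.

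You should therefore still see a fall of roughly 20% relative to the matched control over 5–10 minutes, to about 80% of baseline if that control stays flat, much as in saline-pretreated rats.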